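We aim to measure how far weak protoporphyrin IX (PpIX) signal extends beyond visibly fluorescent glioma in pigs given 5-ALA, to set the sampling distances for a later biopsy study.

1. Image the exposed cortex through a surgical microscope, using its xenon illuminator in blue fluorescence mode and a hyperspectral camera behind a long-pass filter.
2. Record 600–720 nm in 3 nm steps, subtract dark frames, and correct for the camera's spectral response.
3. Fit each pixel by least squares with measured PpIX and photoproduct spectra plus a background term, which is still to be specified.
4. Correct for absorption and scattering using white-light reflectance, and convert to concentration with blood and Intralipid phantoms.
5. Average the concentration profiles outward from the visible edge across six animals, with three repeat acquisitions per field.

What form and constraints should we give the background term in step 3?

The distance being measured depends on where a weak signal disappears, so I care most about background errors that resemble a little PpIX. If background at the margin is ten times the PpIX signal, a 2% misfit in the wrong shape becomes a 20% error, and farther out it could be the entire signal. Eighteen acquisitions would cut random noise about fourfold at best, while leaving that shared error intact.

My first thought is a smooth curve for autofluorescence. The 635 nm peak is roughly 15 to 20 nm wide, so 3 nm steps resolve it well enough to separate it from a broad tail. Dark frames handle detector offset, and the photoproducts have their own spectra. But haemoglobin absorption falls severalfold between 600 and 630 nm, which can bend a declining tail into a hump near the PpIX peak. Step 4 comes too late to undo that misassignment.

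Then I notice the xenon source. It produces plenty of red light before filtering, and the camera's long-pass filter will admit any that escapes the excitation filter. If weak fluorescence is around a ten-thousandth of the reflected excitation, leakage at a similar level competes directly. Xenon also has spectral structure toward the red end of this window, and filter transmission can ripple, so a smooth curve may leave features for the PpIX and photoproduct terms to absorb. I cannot tell how much this microscope leaks, but dark frames would not reveal it.

A free spline seems a poor remedy, because with only 41 samples, enough flexibility to follow those features could also swallow real PpIX. I am fairly confident that a small measured basis is safer.

I would specify two components with fixed shapes and nonnegative amplitudes. One is the lamp leakage, recorded in blue mode from a nonfluorescent reflectance standard and multiplied by each pixel's reflectance. The other is autofluorescence from pig cortex without 5-ALA, with leakage removed and its shape adjusted for local absorption using the white-light data. I would leave the PpIX coefficient free to go negative, since clipping noise at zero creates a positive tail on averaging.

Before setting biopsy distances, I would run the whole fit on separate cortex without 5-ALA, including vessels and bloody areas. Its apparent PpIX sets the floor, and the reported extent should end where the profile becomes indistinguishable from it.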